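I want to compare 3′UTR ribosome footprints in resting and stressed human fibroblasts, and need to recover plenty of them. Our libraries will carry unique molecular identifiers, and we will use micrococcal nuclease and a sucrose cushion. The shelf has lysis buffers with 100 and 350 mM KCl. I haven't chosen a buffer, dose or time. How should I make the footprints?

PCR duplicates are the usual concern with a minor class of reads, but your identifiers will deal with those.

Your buffer choice matters more, because whatever is present in bulk during a reaction can alter it, however innocent its purpose. Concentrated phosphate that bacteria tolerate by itself can make organic acids much more inhibitory, possibly through ionic strength, so the two must be varied together.

Your pair is salt and nuclease. You might choose low salt to be gentle on loosely held material, and lose the very fragments you want. These footprints tolerate high salt but are easily digested, and their share can be greater at 350 mM than at 100 mM, probably because the enzyme is slowed.

Start with 350 mM KCl, 5 mM magnesium, 5 mM calcium and about 100 units for 40–60 minutes at room temperature. Experience elsewhere is mixed, so first titrate the nuclease on split lysate at both salt levels and measure the 3′UTR share. Then fix salt, dose and time together for resting and stressed cells.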